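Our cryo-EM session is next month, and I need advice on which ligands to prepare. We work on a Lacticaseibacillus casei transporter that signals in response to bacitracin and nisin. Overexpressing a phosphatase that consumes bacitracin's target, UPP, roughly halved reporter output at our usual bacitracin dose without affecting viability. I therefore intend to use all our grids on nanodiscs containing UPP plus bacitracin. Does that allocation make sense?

Hold off committing the grids. Viable cells overexpressing such an enzyme can lose half their signal for reasons unrelated to ligand recognition, so your result neither favors nor excludes UPP.

First ask whether extra UPP lowers the half-maximal dose (EC50) for bacitracin alone. Knock out the principal phosphatase, as accumulation may be easier to interpret. Titrate bacitracin and nisin in mutant and parent, from zero through the subinhibitory range, reading output per OD at early steady state. Include a related sensor too. Compare absolute plateaus, scale each curve to its own limits, and fit y = 100/(1 + (EC50/dose)^h), h being the slope. An extra sum-of-squares F test compares one EC50 against two.

Prioritize UPP grids if only bacitracin shifts and its curve keeps its shape. Otherwise, divide the session among ligand conditions. Keep a drug-only sample regardless, since genetics cannot prove binding.

This strategy hasn't worked consistently across labs, so confirm it by restoring the gene and bypassing any transporter autoregulation with a constitutive promoter.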